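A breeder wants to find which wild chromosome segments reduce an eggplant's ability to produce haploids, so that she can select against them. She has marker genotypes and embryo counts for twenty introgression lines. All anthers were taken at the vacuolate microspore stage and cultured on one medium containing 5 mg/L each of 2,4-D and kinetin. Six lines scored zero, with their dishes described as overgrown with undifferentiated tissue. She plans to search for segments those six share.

Write the expected count as E = n × r(g, m), where n is the number of correctly staged anthers and r is the embryo yield of genotype g on medium m. Every count here shares one m. A zero therefore fits either a line that responds poorly everywhere or one that this medium directs into callus. Raising n cannot separate those explanations. Changing m can.

Before searching for segments, reculture the lines on both the original medium and an auxin-free one containing 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Allow three sets of 15 anthers per combination. Give both eight days of darkness at 35 °C, followed by 25 °C under a 16-hour photoperiod. Record callus and embryos separately over two months, discounting somatic growth at the cut filament.

Now estimate r = normal embryos/n for each medium and analyse both traits. If a former zero gives embryos, often visible by one month, discarding its segments could waste useful variation needlessly. Such rescue is documented in only one family, and cannot be attributed to any single ingredient.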